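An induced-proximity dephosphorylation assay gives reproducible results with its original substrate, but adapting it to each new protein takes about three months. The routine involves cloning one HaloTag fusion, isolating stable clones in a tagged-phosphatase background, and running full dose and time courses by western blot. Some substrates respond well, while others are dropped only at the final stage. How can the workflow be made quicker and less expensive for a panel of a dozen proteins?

Move the decision to the start: screen all twelve substrates in parallel in transient or pooled cells, and reserve full characterisation for responders. Clone isolation is probably your biggest avoidable delay.

1. Keep one validated phosphatase line as the common host, and make a matching catalytically dead line. Include your original substrate in every run as the benchmark.
2. Check the readouts first. Each substrate needs measurable basal or stimulated phosphorylation. Validate antibodies with lambda phosphatase, and try Phos-tag gels where no good antibody exists.
3. Clone both N- and C-terminal Halo fusions in one batch, since geometry can decide the outcome. Use Gateway or Golden Gate with a lentiviral backbone and a moderate promoter, so the same plasmids serve later. Allow two to three weeks.
4. Transfect in 24-well plates, keeping substrate DNA low so it does not swamp the phosphatase. Check expression and localisation with fluorescent Halo ligand in separate wells, because it competes with your compound.
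5. Test vehicle and two doses, such as your established optimum and a tenth of it, at about 4 and 24 hours. That is six lanes per construct. Read phospho and total protein together on two-colour blots. Also score total against a loading control, because Halo bridges can deplete some fusions without dephosphorylating them.
6. Set a threshold beforehand, such as a 40% drop in the phospho-to-total ratio in two experiments. Confirm hits with the dead phosphatase and free ligand competition. Retry substrates that fade or fail with a second tag pair, since the same phosphatase may work through another bridge. One option is a bromoTAG substrate, an FKBP12(F36V) phosphatase and the non-covalent compound BDPIC, starting at 100 nM for two hours.
7. Make selected or sorted lentiviral pools of the hits, which takes two to three weeks, and run full curves on those. Isolate clones only if expression drifts.

Expect initial decisions on the whole panel in roughly six to eight weeks. If your cells transfect poorly, start directly with pools, using inducible expression for toxic substrates. Plate immunoassays become worthwhile when you have many compounds per target.

Before committing, run one known responder and one past failure through the short workflow to check that it separates them.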